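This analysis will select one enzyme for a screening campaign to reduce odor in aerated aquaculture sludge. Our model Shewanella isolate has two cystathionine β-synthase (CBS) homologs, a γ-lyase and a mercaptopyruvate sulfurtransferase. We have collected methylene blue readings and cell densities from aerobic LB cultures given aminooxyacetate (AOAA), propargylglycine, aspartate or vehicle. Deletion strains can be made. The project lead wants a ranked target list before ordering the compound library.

Targets will be ranked by the signed effect of losing their activity, because release equals production minus consumption. Ranking by homology score or absolute response could select an enzyme whose inhibition worsens the odor.

1. We will check the annotated reactions of both CBS hits. Such hits are often CysK or CysM, which consume sulfide to make cysteine and use the cofactor that AOAA attacks.
2. We will calculate R = treated sulfide per OD600 / vehicle sulfide per OD600. If the hits are cysteine synthases and the γ-lyase stays active, we expect R above 1 for AOAA, even at 50 μM in LB. These values will be retained.
3. Each candidate will be deleted and complemented. A rise with both inhibitor and deletion, reversed by complementation, will mark a sink. Support for the AOAA rise comes from one species and its target is inferred, so we will check that AOAA adds little without cysK.
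4. The producer whose deletion lowers release most will rank first. Confirmed consumers will become counterscreens for rejecting compounds.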